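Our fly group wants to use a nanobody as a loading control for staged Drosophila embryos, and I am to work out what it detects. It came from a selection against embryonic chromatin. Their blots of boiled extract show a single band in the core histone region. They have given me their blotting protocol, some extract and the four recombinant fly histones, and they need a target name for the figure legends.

A rushed answer could wrongly call this a modification-specific reagent. I would run four separate histones, see nothing, and blame marks missing from recombinant proteins. Yet a nanobody that needs the H2A–H2B dimer could give the same blanks. Its extract band probably arises when overlapping partners reassociate as SDS washes away. My first blot must therefore include partners in the same lane.

1. I'll fill a 15-well gel with ladder in lane 1, extract in 2, and H2A, H3, H2B and H4 in 3–6, keeping partners from being neighbors. H2A plus H2B goes in 8, H3 plus H4 in 9, and all four in 10. Lanes 13–15 get ladder, extract and all four. Spare wells get sample buffer.

2. Lacking preassembled complexes, I'll make equimolar mixtures. Each histone starts at roughly 0.5–1 µg, identical alone and mixed, adjusted against histone staining in an extract load that gives signal.

3. I'll follow the group's gel and transfer protocol exactly, since improved resolution might remove the overlap.

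4. After Ponceau staining, I'll cut through lane 13. Lanes 1–12 get nanobody, and the remainder gets only detection reagents.

5. I'll read each mixture against its components. A positive single histone is sufficient, whereas a positive pair with negative members indicates partner dependence. If only the full mixture reacts, I'll drop each histone in turn.

6. To confirm a pair by overlay, I'll blot its members separately, incubate replicate strips with soluble partner or buffer, wash and probe. Signal should require the partner.

7. I'll obtain dimers, tetramers and nucleosomes for an ELISA alongside the singles, coating serial dilutions from about 10 µg/mL. An irrelevant nanobody will show background, and conventional histone antibodies will verify that unreactive subunits are present.

Only if complexes also fail will I prioritize modifications, variants or other proteins. The precedent is just one nanobody, so its frequency is unknown. Even confirmed dependence won't tell me whether ours touches both histones or one folded by the other.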